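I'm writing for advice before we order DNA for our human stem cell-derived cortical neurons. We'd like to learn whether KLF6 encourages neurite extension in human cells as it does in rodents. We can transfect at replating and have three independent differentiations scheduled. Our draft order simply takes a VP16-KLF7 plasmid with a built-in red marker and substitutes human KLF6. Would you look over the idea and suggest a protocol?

Please change the order if that red marker is attached through 2A. The KLF6-2A-mCherry arrangement can sacrifice the majority of KLF6's effect on neurites, and success with VP16-KLF7 offers no protection. With a flat result, you might blame a species difference for something the plasmid caused. Here is how I would proceed.

1. Order wildtype KLF6 in a CMV vector, specifying a stop codon, no tag and no VP16 domain. This is the choice that matters most.
2. Obtain that backbone with EBFP as a neutral control, along with a separate EGFP plasmid.
3. Transfect reporter and test DNA at one to four. For each microgram, use 200 ng of EGFP plasmid and 800 ng of KLF6 or EBFP plasmid, giving every well the same total.
4. Immunostain a pilot well to see that green neurons have raised KLF6, and retune the mixture if they often don't. When more than nine in ten do, you give up less than a tenth of the effect.
5. Include a stage when baseline growth has slowed. For rat cortex that means about postnatal day 7, but you will have to find the equivalent for your cells.
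6. Fix two to three days after transfection, and trace βIII-tubulin in a minimum of 200 green neurons per condition.
7. Compare culture means across at least three differentiations, as you would across rodent litters.

The warning has only a slim basis in rat neurons, so its size in human cells is unknown. You can find out by running your draft construct as an extra arm. Divide its gain in mean length over control by the untagged gene's gain over control, and use it in future only if the quotient is about one. A clean western band cannot replace that test, and any negative from the linked version needs confirming without the tag.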